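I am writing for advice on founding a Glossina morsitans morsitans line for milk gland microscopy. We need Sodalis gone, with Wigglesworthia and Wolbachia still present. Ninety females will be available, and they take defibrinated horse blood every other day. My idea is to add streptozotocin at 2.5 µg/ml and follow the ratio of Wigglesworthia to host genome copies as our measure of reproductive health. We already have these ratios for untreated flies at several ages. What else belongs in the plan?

A normal Wigglesworthia ratio shows that the symbiont has survived, but it cannot show that the ovaries work. From your proposed 2.5 µg/ml up to 20 µg/ml, streptozotocin leaves that ratio unchanged while the ovaries atrophy, probably through direct toxicity. Females may deliver one larva and then no more.

Cut the concentration fivefold, to 0.5 µg/ml, and include it in each meal from emergence. Introduce males after three or four days and maintain the medication during breeding. This should preserve larval production while giving you Sodalis-free young.

Measure reproductive health directly, as larvae per surviving female in each cycle beside an untreated group. Wait for at least the second deposition before trusting it, especially as the exact toxic threshold is unknown. Should births stop, pair ovary dissections with your Wigglesworthia assay.

Store every cycle's pupae separately. Assess the offspring by exochitinase qPCR and microaerophilic culture, including untreated positives, and use age-matched genome ratios to verify the two retained symbionts. Then cross the cleared flies on unmedicated blood, verify the following generation, and screen fortnightly.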